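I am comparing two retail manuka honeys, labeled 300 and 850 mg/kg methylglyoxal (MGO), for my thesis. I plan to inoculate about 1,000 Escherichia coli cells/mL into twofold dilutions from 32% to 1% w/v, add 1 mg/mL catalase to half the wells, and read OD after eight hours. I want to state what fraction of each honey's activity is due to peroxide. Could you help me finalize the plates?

Add two artificial honeys containing 300 and 850 mg/kg MGO, diluted like your samples, with and without catalase. The enzyme can lessen inhibition by MGO alone, so without these wells you could count that rescue as peroxide. Evidence on its size is thin, which is why you should measure it. Keep broth, catalase-only and sugar-only controls, and reduce catalase to the least that clears a peroxide spike in honey.

Read continuously for 24 hours. Expect longer lags around 1–4%, which an eight-hour reading could mistake for complete inhibition.

Time each well to 10% of the untreated maximum blank-corrected OD. Its delay, D, is that time minus the time for broth given the same catalase treatment. Set aside wells that never cross.

For each honey and dose, work out P = D(honey) − D(honey + catalase) and R = D(MGO) − D(MGO + catalase). Give the peroxide fraction as approximately (P − R)/D(honey) to P/D(honey), claiming a contribution only if P exceeds R beyond replicate error. Support this unvalidated estimate with direct peroxide measurements.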